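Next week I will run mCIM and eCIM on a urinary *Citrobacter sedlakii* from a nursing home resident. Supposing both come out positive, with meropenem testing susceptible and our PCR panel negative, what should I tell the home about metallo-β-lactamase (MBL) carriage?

Tell them the class is unconfirmed. With extra SED-1 gene copies, this species can give both positives without an MBL. Weak serine activity empties the disk when cells are plentiful, though EDTA's role is unresolved. Yet PCR can miss MBLs such as IMP-27, and susceptibility to meropenem or ceftazidime-avibactam doesn't exclude them.

Set up separate imipenem and imipenem-relebactam mCIM tubes, with KPC, NDM and negative controls. A zone returning with relebactam, even partly, supports a serine enzyme but leaves serine carbapenemases possible. Sequence if doubt remains, and have the home continue precautions meanwhile.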